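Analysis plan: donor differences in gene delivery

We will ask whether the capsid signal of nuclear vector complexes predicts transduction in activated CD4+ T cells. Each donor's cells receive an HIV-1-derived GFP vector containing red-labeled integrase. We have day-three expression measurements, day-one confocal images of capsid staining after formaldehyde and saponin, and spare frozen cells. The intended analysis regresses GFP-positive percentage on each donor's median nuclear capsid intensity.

Repeat the imaging before fitting, treating live cells with PF74 (15 µM, 2 hours) and extracting with ice-cold methanol (10 minutes) after formaldehyde. Otherwise, the predictor partly measures concealment by CPSF6. These T cells require both treatments, although HeLa-derived cells need only one, so validation will be specific to our cells.

We will select the briefest effective pulse and check nuclear spot counts against DMSO, since spot loss is disputed. Because PF74 can breach capsids and relocate complexes, transduction, speckle position, integrity and DNA exposure will come from drug-free cultures.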